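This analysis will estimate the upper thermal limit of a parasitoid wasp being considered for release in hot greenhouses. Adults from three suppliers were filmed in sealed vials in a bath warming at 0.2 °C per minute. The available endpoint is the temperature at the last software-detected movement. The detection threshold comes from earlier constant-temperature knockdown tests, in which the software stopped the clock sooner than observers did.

Unchecked endpoints could overstate the wasps' heat tolerance. Although static scoring ran early, false detections after coma probably outweigh missed twitches in warming water. An artifact fifteen minutes late would add 3 °C. Because evidence for this reversal is limited, we will measure the ramp's bias directly. We will reset the threshold using dead wasps filmed throughout a ramp, inspect endpoints well after activity collapses, and calculate automated minus manual CTmax for a subset from each supplier. Until then, estimates will be reported as relative and probably high.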